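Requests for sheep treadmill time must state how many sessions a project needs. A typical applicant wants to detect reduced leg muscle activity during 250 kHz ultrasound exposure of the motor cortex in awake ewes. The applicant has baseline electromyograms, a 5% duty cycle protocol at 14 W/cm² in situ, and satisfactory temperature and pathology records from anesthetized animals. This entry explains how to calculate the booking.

1. Reserve a tolerance session first. A booking based on the anesthetized dose may yield mostly unusable recordings, because most awake sheep may jerk or shake their heads at intensities that leave tissue intact.

2. Expose each ewe for about ten seconds, stepping down and retesting until she remains settled. Individuals differ, and familiarity with the equipment is no substitute. Budget for about a third of the starting intensity, near 5 W/cm², and occasionally much less.

3. Pilot those doses against no-ultrasound and intensity-matched off-target runs in random order. Expect contralateral rectified amplitude to fall by only a few percent. This expectation has a narrow evidence base, so confirm it locally.

4. Calculate the number of ewes as roughly 8 × (s/d)², where d is the expected on-target minus control difference at tolerated doses and s is its standard deviation across ewes. This approximates 80% power at a two-sided 5% level, though small groups need a few more animals.

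5. Multiply by the sessions planned per ewe, including tolerance testing, because every added animal needs her own dose.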